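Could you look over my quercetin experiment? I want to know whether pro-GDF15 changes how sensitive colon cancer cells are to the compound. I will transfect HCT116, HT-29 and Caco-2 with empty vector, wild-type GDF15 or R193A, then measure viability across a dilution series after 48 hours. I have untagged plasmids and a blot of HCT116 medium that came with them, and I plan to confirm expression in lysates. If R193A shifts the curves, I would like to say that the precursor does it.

Before running the curves, find out what each line releases. R193A lowers mature protein and raises precursor in the medium of HCT116, as it does in SW480 and LoVo, but Caco-2 expressing it still yields a mature-sized band. Your HCT116 blot cannot speak for the other two hosts, and a reduction in HCT116 need not mean absence. I would proceed as follows.

1. Make C-terminally tagged versions of wild type and R193A. The tag will distinguish protein made from your plasmids from the cells' own GDF15.

2. Express the pair side by side in each of the three lines, including HCT116.

3. Collect the conditioned media. This is the most important change to your plan. In HCT116 and Caco-2, lysates contain almost only precursor even with wild type, so a clean mutant lysate would tell you nothing about the block.

4. For each line, run wild-type and mutant media on the same reducing blot and probe for the tag. The wild-type lane shows where mature protein runs. If the mutant lane has a band there too, the block is incomplete in that line.

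5. If you see that band, first try scanning the full precursor, including the mature domain, for two arginines separated by two residues. You will find one such convertase motif at residues 209–212. Cutting there is only one possibility, since cells might also cut at or near the mutated site. Band size will not settle it, because the predicted products differ by only about 2 kDa.

6. Run the quercetin series and interpret each line against its own blot. Where mature protein from the mutant is negligible, use R193A as a precursor-only reagent. Where it persists, or where you skip the blot, call the mutant processing-impaired at most and report any shift as an effect of R193A expression.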